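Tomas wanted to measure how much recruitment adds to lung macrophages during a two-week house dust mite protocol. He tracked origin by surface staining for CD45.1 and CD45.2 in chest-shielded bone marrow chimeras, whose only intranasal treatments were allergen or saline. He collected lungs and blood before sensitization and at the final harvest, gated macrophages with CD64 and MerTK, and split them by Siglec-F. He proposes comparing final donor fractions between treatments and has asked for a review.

Tomas can go ahead. The concern in similar experiments arises when residents are marked with an intranasal membrane dye such as PKH26. Dendritic cells can take on that dye for a short time during allergen challenges, perhaps by eating labeled cells, and inflate the resident count if they stray into a macrophage gate. Checking only the beginning and end can miss it.

Here, origin is read from a surface protein that each cell makes from its own genes. There is no dye to pass along, so additional mice for a challenge-week uptake check would serve no purpose.

For each mouse and macrophage compartment, he should divide donor cells by all cells in the gate. He should then divide that fraction by the donor fraction of the same animal's blood monocytes, because shielding leaves chimerism incomplete. The baseline lungs show how much replacement preceded sensitization. A higher corrected value with allergen than with saline supports recruitment, and he should describe it as the contribution remaining at the final harvest.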